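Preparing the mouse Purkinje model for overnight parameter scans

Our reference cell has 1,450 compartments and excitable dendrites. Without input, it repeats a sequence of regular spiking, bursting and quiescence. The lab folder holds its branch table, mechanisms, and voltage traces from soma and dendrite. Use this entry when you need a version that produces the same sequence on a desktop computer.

1. Copy the soma and combine the branches into three consecutive cylinders, using √(Σrᵢ²) for radius and Σ(lᵢrᵢ)/Σrᵢ for length. This saves time but shortens the tree, endangering tonic firing. In cortical pyramidal models, bursting is at risk instead.
2. Place an active dendritic cylinder, 400 µm long and 3 µm wide, directly after the soma. It restores separation, which extra dendritic load cannot supply.
3. Find C, the old dendritic area over the new. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by it to compensate for lost membrane.
4. Spend most of your time fitting the inserted length to all three phases, refreshing C as you go. Use our axial resistivity, because suitable length depends on it. Extend the cylinder if tonic firing is skipped. Missing bursts can mean too much length or too little, so test both.
5. Divide any potassium accumulation coefficient by C and refine it, because faster buildup shortens tonic firing.
6. Overlay the reference traces, since this recipe is only lightly validated. Expect one calcium spike per burst and none during regular spiking.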